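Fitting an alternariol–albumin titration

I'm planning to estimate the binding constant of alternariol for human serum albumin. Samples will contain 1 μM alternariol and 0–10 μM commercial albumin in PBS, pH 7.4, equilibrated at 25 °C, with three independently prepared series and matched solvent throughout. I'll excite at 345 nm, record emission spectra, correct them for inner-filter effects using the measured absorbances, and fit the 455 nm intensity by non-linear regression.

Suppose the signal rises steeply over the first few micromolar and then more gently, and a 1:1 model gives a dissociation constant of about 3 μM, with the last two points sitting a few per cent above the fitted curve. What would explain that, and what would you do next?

The likeliest explanation is real, saturable binding that enhances alternariol fluorescence, with a small linear contribution from the albumin preparation lifting the last points. I would measure albumin alone at each concentration, subtract those spectra and refit.

Tryptophan is barely excited at 345 nm, but commercial albumin often carries bound impurities and oxidation products that emit near 455 nm, and inner-filter correction does not remove their light. That background would rise in proportion to protein, so it cannot produce your steep rise and subsequent flattening. It would show most at the top of the titration, where binding is levelling off. Because the fit absorbs some of it, the uncorrected dissociation constant would be somewhat too high, though probably still in the right low-micromolar range.

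Use the quadratic 1:1 equation, since 1 μM alternariol is not negligible beside a 3 μM constant. A few per cent could also be ordinary scatter, so see whether the excess recurs in all three series. I would consider a second, weaker site only if it survives subtraction.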